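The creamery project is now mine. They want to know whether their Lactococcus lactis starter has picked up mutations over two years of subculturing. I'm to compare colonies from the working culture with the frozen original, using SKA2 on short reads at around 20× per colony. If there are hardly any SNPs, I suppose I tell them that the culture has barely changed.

Reads land unevenly, and only those spanning a whole k-mer at good quality count towards it, so real k-mers can miss SKA2's default minimum of 5. In simulated 20× pneumococcal and tuberculosis reads, that hides most SNPs, and 3 restores roughly 90% recall. My starter could look falsely stable. I'll pick a lower cutoff from `ska cov` on my thinnest samples and build a few both ways. If it leaves fewer missing sites and brings `ska nk` totals near genome size, I'll rebuild every colony with that `--min-count` before counting mutations.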